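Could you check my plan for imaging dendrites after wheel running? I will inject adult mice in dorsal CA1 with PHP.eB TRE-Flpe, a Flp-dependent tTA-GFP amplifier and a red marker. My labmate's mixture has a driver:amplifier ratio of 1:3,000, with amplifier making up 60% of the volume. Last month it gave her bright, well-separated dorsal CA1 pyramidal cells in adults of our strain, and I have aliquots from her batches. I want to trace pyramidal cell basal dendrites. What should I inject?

Make up your labmate's 1:3,000 mixture exactly as she did. A borrowed ratio causes trouble when it moves to another cell type, because the leaky Flpe expression that starts labelling varies between neurons. Purkinje cells, for instance, need roughly 30–300 times more driver than CA1. You are targeting the same cells in the same strain with the same batches, so her result already provides your calibration, and you need no new titration.

Keep the amplifier at 60% and add no extra diluent. Inject about 250 nl at her coordinates, or match her volume if it differed. Use one mixture for runners and controls, and examine native fluorescence after three weeks.

Confirm placement with the red marker as you normally would. Expect a small minority of infected pyramidal cells to be green, with the greatest crowding at the injection centre. Trace cells slightly away from that point, where the basal dendrites can be separated. Apply the same selection rules to both groups, and keep the person tracing blind to running status.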